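How often do I count one observation twice? I have been reading about yeast mutants that burst without osmotic support, succumb to a wall-targeting drug and constantly signal wall stress. That sounds like three proofs of a weak wall, yet trapped glycerol can explain them all, probably by raising internal pressure.

Similarly, read edges and coverage in Ion Torrent data can agree on a bacteriophage genome's end while both fall short. The reason is unknown, but they come from one library. The mechanisms differ, yet in neither case are the clues independent.

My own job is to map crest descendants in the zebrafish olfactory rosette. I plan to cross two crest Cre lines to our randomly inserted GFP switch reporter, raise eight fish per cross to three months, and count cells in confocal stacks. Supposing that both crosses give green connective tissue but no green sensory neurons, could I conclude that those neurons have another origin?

Both answers would pass through one detector, and a gap in its coverage would appear twice, looking like confirmation. My transgene is the common library, and my two negatives are like yeast symptoms with a single alternative explanation. I could wrongly exclude a whole cell class.

In postnatal mice, CAG-CAT-EGFP can miss olfactory receptor neurons with P0-Cre or Wnt1-Cre while labelling their neighbours, yet P0-Cre with ROSA26-lacZ marks some. Even there laboratories disagree, so in fish this is only a suspicion to check. I will add a reporter with a different promoter and insertion site, and detect both by antibody against Cre-negative siblings. I will recombine each in the germline and look for nearly complete neuronal labelling at three months. Since that tests only expression, I will also test recombination with a ubiquitous Cre induced when my drivers act. Unless a reporter passes both, I will record its dark neurons as uninformative.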